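Why would extra crosslinker make a plastic soften more readily? When acetoacetate-bearing polymers are joined with 1,3-diaminopropane, a surplus leaves many linkers attached at just one end. These probably curl into rings, using up sites without connecting chains, although the nitrogen content still looks right.

Excess also spoils the isolation of nuclei from frozen shrimp digestive gland. Thawing in buffer has already freed them, so the standard detergent treatment probably attacks them directly, and few usable ones may remain. In each case, an addition meant to guarantee completion damages the product.

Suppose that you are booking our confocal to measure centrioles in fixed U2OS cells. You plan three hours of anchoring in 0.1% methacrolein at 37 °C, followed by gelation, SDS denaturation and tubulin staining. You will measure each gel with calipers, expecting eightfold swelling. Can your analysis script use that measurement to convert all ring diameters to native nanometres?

The conversion depends on an earlier reaction being left to run for a very long time. Steps driven that hard can pass their best point while a bulk measurement still looks satisfactory. Long anchoring corresponds to the surplus linker or needless detergent, though the chemistry differs, and your calipers offer the same false comfort as the nitrogen analysis. The gel swells eightfold, but its centrioles, probably overfixed, manage about fivefold. Your script would report diameters roughly 40% too small.

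Unlike the shrimp detergent, anchoring can't be dropped, and even three minutes gives undersized rings. We advise 7–10 minutes in 0.1% methacrolein at 37 °C, as a separate step, followed immediately by two or three five-minute PBS washes. Use a timer, because 20 minutes already costs about 15% of the diameter. In your first session, image about 20 end-on centrioles at a consistent position along their length, and divide the mean diameter by an independent native value for the same marker. Put the caliper factor into your script once the two factors agree.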